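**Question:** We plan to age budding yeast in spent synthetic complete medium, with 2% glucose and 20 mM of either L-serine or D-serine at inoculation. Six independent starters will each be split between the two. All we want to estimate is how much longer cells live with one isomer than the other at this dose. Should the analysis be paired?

**Best answer:** With both arms treated, first check what their difference will mean. An active comparator misleads when it stands in for no treatment. Mice missing one copy of a cilia gene, for instance, can already repair muscle poorly, so treating them as normal understates the harm of losing both.

Expect activity in your comparator too. D-serine has no effect at 5 mM, but at 10–30 mM it extends lifespan, less than L-serine, without replacing it nutritionally or, at 10 mM, changing pH. The reason is unknown.

However, you want only the difference between isomers at one dose. Whatever D-serine does properly belongs in that quantity. So keep your design and pair by starter. Calculate mean lifespan per culture, take the six L-minus-D differences, and report their mean and confidence interval as the stereospecific advantage at 20 mM.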